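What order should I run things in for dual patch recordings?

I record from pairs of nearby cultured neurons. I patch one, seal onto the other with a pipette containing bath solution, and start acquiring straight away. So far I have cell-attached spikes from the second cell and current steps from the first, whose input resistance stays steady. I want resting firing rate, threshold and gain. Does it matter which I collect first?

Collect spontaneous spikes before steps, but first wait 10 minutes after the latest seal, or 5 at the very least. Your approach mechanically sets off a calcium wave, and neighbors that join it fire more readily for several minutes. This happens with bath solution in the tip and leaves input resistance unchanged, so your present numbers could overstate excitability.

Once the first cell has recovered from its own seal, take its baseline threshold and firing curve. Bring in the second pipette at minimal pressure while watching for a slow depolarization, which identifies a likely responder. Release pressure, seal and start a timer, resetting it after any new attempt, including misses. Use one delay for all conditions, and keep the waiting period out of your baseline.

The timing is approximate, and for the sealed cell's own firing it is a precaution. Check it in pilot pairs by comparing responders with their own baselines at about 2, 5 and 10 minutes, and by seeing when the minute-by-minute spike rate levels off.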